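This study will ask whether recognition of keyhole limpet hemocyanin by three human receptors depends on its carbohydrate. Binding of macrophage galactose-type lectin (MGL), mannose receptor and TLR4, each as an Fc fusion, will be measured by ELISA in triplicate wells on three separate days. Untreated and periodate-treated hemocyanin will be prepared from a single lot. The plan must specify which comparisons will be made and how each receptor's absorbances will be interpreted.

**Status of the oxidized sample.** It will be analyzed as a chemically modified ligand and never subtracted as a sugar-free blank. On this hemocyanin in ELISA, periodate raises MGL binding from low to substantial while reducing mannose receptor and TLR4 binding. A two-sample comparison would invite an unsupported verdict that MGL binding is glycan-independent or spurious. Every receptor will therefore also be tested on PNGase F-treated protein.

**Preparation.** If denaturation aggregates the protein, digestion will use dissociating conditions, which keep it soluble but leave more glycan. We will dialyze 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6, heat at 60 °C for 15 minutes, cool, and add 2 μl PNGase F for 24 hours at 37 °C. Because this disrupts quaternary structure, a dissociated, undigested sample will accompany it and is expected to bind like native protein.

**Measurement.** Treated samples will be dialyzed into Tris buffer with 5 mM each of magnesium and calcium chloride, pH 7.2. All forms will be coated at equal concentration overnight at 4 °C. Blocked wells will receive 1 μg/ml receptor-Fc in TBS with 10 mM calcium chloride for two hours at room temperature, followed by washing and enzyme-conjugated anti-IgG.

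**Primary comparisons.** Each treatment will be compared with native protein, receptor by receptor. We expect both treatments to lower mannose receptor and TLR4 binding, supporting a glycan contribution. We expect MGL binding to rise after oxidation and stay near native after digestion. Residual signal will not be called glycan-independent, since neither treatment removes all sugar.

**Follow-up.** An MGL gain will be retested on native and oxidized protein with GalNAc, mannose or EDTA. If it persists, we will try reducing residual aldehydes and test again. Inhibition by GalNAc and EDTA but not mannose does not prove that hidden galactose was exposed, and will be reported as a periodate-specific gain consistent with calcium-dependent sugar recognition.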